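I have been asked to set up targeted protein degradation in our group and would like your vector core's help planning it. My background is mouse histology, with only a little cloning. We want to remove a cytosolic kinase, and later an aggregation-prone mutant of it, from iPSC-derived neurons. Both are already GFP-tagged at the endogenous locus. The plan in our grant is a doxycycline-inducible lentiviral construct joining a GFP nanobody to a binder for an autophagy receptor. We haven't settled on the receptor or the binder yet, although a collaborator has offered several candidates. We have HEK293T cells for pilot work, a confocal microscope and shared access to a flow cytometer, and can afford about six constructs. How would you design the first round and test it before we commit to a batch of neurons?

I'd start with p62, which is well characterised and handles aggregates. Favour binders that work inside cells, recognise human p62 and spare its oligomerisation and LC3-binding regions. Even a binder to the distant UBA domain can break up the oligomers needed to capture soluble cargo. Others may not, so ask your collaborator to check each by size exclusion, where disruption makes p62 elute later, towards an assembly-defective mutant.

Make three candidates from two binders, one in both orientations, with flexible linkers. The fourth construct is the GFP nanobody fused directly to p62, an autophagy positive control. The fifth is the nanobody fused to an irrelevant binder, essential because these nanobodies can alter GFP brightness. The sixth is a nanobody-VHL fusion, a proteasomal positive control and fallback for the soluble kinase, though unlikely to clear aggregates. Have them synthesised in one inducible backbone with a separately translated red marker.

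Pilot in HEK293T cells stably expressing modest levels of GFP-kinase, allowing for that reporter in your budget if you lack one. Try 0, 10, 100 and 1,000 ng/mL doxycycline for 24 and 48 hours, and compare median GFP by flow at matched red intensity.

Advance candidates that remove at least half the kinase in three experiments. Confirm by western blot, including the insoluble fraction, since clustering can mimic loss. Adding 100 nM bafilomycin A1 for the first 12 to 16 hours of induction should blunt degradation. If the direct fusion works but your candidates fail, suspect the binders. If only VHL works, try another receptor.

Test the mutant next, even with failed candidates, since dense aggregates may cluster enough p62 to compensate for disruption. Then try your best two constructs in a few wells of neurons. Check induction there first, because doxycycline-inducible lentiviruses often silence during differentiation. If your neurons are made with doxycycline-induced NGN2, transduce after that step.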